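A flat line can be mistaken for a mutant that does nothing. When protein synthesis is halted in yeast carrying a stable prion variant, aggregates keep absorbing soluble protein. A mutant that liberates protein may only offset this loss. Wherever material is continually withdrawn, extra input need not produce a rise, and the expected direction must come from controls.

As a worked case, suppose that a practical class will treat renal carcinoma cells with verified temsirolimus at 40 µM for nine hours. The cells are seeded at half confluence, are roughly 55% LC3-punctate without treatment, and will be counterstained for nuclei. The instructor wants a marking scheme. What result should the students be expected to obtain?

LC3-II on autophagosomes corresponds to the soluble protein, and lysosomes to the absorbing aggregates. The difference is that the drug can accelerate withdrawal itself, taking the signal below the control. A scheme that rewards more puncta could penalise correct work.

Expect fewer puncta and a weaker LC3-II band, because in high-flux cells mTOR inhibition can speed clearance more than formation. The evidence is narrow, so the instructor should establish the direction in three independent rehearsals before fixing a marking range. Each should include vehicle, drug, 40 µM chloroquine, and drug with chloroquine. Score at least 200 methanol-fixed cells per condition, counting those with more than 20 puncta. Credit a decrease as faster clearance only if chloroquine alone causes accumulation and the combination prevents the decrease.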